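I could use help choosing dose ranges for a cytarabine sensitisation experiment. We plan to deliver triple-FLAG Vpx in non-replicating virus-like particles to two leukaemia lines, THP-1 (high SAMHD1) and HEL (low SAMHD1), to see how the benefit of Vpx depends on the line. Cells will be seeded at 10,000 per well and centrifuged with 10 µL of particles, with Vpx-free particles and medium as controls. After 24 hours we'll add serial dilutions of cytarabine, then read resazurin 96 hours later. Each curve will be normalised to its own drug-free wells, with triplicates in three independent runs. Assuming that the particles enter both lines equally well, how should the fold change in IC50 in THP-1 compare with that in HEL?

Your Vpx carries a triple FLAG tag, and it must still be packaged and recruit SAMHD1 to DCAF1 for degradation. The tag is only about 3 kDa, however, and Vpx generally tolerates small terminal tags. Both lines also receive the same particles, so a modest loss of potency could shrink the THP-1 shift but would not reverse the comparison.

Expect a much larger fold decrease in IC50 in THP-1 than in HEL. SAMHD1 hydrolyses ara-CTP, the active metabolite of cytarabine, and 24 hours is enough for Vpx to deplete it. As a rough estimate, the THP-1 IC50 should fall around tenfold or more relative to Vpx-free particles. HEL has little SAMHD1 to remove, so its ratio should stay near one.

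For planning, allow for a control IC50 around the low micromolar range in THP-1 and tens of nanomolar in HEL. Twelve threefold dilution points, running from 100 µM to about 0.6 nM for THP-1 and from 10 µM to about 0.06 nM for HEL, should capture both the control and Vpx curves.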